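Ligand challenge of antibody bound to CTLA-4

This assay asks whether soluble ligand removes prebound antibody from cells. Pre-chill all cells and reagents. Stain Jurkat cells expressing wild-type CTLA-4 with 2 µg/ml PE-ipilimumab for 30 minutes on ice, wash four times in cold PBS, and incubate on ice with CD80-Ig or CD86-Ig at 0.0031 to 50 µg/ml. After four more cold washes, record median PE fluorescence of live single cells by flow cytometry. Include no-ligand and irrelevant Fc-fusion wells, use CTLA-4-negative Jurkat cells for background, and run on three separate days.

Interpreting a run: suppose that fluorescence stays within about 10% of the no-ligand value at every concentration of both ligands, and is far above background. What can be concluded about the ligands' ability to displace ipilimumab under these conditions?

A flat curve is informative only if the antibody stays where the ligands can reach it. CTLA-4 is rapidly endocytosed at 37°C, and internalised PE-ipilimumab would still fluoresce while being immune to challenge. To hide substantial displacement, though, most of the label would have to move inside. Your cells are pre-chilled and kept cold through staining, washing and challenge, which essentially stops endocytosis. CTLA-4 already inside the cells isn't stained, and dead cells are gated out, so the signal should be almost entirely on the surface.

Inactive ligand would also give a flat curve, and the irrelevant Fc fusion wouldn't reveal that. However, both preparations would have to be nearly dead, since 50 µg/ml is roughly several hundred nanomolar, ample for these dimeric ligands to bind free CTLA-4. That is unlikely with sound reagents, and showing that they reduce staining when added before the antibody would confirm their activity.

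The remaining consideration is how far the result extends. Ipilimumab overlaps the ligand-binding surface, so a competing ligand generally has to wait for an antibody arm to let go. A high-affinity antibody that can bind with both arms dissociates slowly, especially on ice. Little loss is therefore quite compatible with competition for the same site.

You can conclude that neither CD80-Ig nor CD86-Ig, at up to 50 µg/ml, appreciably displaces prebound ipilimumab from surface CTLA-4 on ice during the incubation used. Any ligand-dependent loss is about 10% or less. Report the incubation time with that result, and keep the claim to those conditions, since it doesn't establish what happens at 37°C, with membrane-bound ligand, or when ligand and antibody arrive together.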